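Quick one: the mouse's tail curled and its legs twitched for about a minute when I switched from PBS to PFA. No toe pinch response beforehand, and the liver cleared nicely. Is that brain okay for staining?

Yes, it should be fine. Tail curling and twitching as PFA arrives are fixation tremors, caused by fixative acting on nerves and muscle that are still excitable. With no toe pinch response beforehand, they don't suggest awareness. Together with the cleared liver, they're what you hope to see in a good perfusion.

The brain should look pale and feel firm. Postfix in 4% PFA at 4°C overnight, or for 2 to 4 hours if your antigen is sensitive to fixation. For frozen sections, move it to 30% sucrose in PBS until it sinks, usually in one or two days. For vibratome sections, just transfer it to cold PBS, adding 0.02% sodium azide if it will wait more than a few days.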